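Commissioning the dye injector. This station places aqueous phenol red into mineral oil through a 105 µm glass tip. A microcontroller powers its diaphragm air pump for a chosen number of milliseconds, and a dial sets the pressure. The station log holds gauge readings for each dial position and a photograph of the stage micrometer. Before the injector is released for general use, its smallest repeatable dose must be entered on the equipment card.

1. Turn the dial to maximum and select 10 ms. Liquid leaves only above the capillary pressure, 2γ/R (γ is interfacial tension, R is meniscus radius), which a strong drive probably reaches sooner and more consistently. Lower settings need longer pulses, so expect them to roughly double the smallest dose.
2. Leave restrictors off initially. Poiseuille calculations from the logged readings can greatly exaggerate delivery, since a brief pulse probably ends before the line reaches that pressure.
3. Photograph about five drops and convert each diameter with V = πd³/6. One drop cannot show repeatability.
4. Shorten the pulse by 1–2 ms and repeat, leaving the dial alone. Misfires or sharply increased scatter mark the limit, so return to the last steady duration.
5. Verify that setting with new drops, because a small set can agree by luck. Roughly 25 nL with a 15% standard deviation is a reasonable expectation, though it rests on limited evidence.
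6. Record your measured value with the needle, fluid and pressure, because changing any of them requires recalibration.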